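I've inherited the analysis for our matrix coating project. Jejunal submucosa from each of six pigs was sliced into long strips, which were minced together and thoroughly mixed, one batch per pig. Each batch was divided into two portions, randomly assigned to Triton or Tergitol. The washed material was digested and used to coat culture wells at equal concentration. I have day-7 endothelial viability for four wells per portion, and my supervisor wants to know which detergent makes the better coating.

A rushed answer would count 24 wells per detergent as independent and overstate the precision. I have six pigs, so I have six pairs.

Do the long strips matter as well? They would if each had gone intact into its own detergent. This tissue has a smooth region beside a wrinkled one, and cutting along the gut can separate them. On intact scaffolds, their difference in endothelial survival can outweigh the detergent effect. Here, though, the strips were minced and mixed before allocation. Both portions came from the same mixture, so neither detergent is tied to a region. The ordinary paired analysis stands.

I'll average each set of four wells and take Tergitol minus Triton for every pig. Then I'll report the mean difference with a 95% interval extending 2.571 standard errors on either side, where the standard error is the standard deviation of the differences divided by √6. I'll show all six values alongside it. If the interval excludes zero, I'll recommend the leading detergent for these mixed coatings. Otherwise, I'll report that the choice remains unresolved.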